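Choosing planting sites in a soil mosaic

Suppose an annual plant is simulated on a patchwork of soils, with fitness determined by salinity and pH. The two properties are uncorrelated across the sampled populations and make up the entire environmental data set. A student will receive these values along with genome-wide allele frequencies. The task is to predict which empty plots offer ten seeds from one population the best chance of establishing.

Calculate geometric genomic offset from the ordinary joint fit. Joint estimation loses accuracy in complex simulated landscapes when drivers are accompanied by correlated proxies. Here there are just two uncorrelated drivers, so separate fits offer no advantage.

Enter standardized salinity and pH in one latent factor mixed model, taking the number of factors from a genetic principal component analysis. This yields the effect matrix B for L SNPs. Evaluate dᵀBᵀBd/L for each plot, where d contains its standardized differences from the source. Sow the plots with the smallest values.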